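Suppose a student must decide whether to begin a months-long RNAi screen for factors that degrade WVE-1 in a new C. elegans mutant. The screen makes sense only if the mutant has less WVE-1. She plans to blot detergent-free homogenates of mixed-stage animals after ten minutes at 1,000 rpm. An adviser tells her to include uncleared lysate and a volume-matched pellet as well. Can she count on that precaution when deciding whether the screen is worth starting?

**1. Will the extra samples tell her whether WVE-1 is really reduced?**

Yes. Uncleared lysate measures the total, and the pellet shows what the spin removes. Together they separate a real loss from a change in sedimentation. The supernatant cannot do this alone, because even this gentle spin pellets a large share of WVE-1 that depends on genotype. In unc-40 nulls, the supernatant can suggest a loss of about half, although uncleared adults have slightly more than wild type. Both changes can also occur together, as they do in ced-10(n1993).

**2. What exactly should she do?**

She should homogenize both strains, set aside some input from each, and spin the rest as planned. She then removes each supernatant and resuspends its pellet to the same volume. She blots equal volumes for WVE-1 and a soluble control, checks that pellet (P) plus supernatant (S) matches the equivalent input, and calculates p = P/(P + S). If the soluble control also shifts, or a fresh preparation disagrees, she should suspect uneven breakage. Matching stages and homogenizing more thoroughly are the first things to try.

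For a direct total in adults, she can boil 100 animals in 40 µl of RIPA buffer with 2% SDS plus 20 µl of 5× Laemmli buffer, and load 15 µl without clearing.

**3. How do the readings decide the screen?**

For the same material, the mutant-to-control ratios follow this relation:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

Imagine a supernatant ratio of 0.5. With pelleted shares of 0.6 in the mutant and 0.2 in the control, the total ratio would be 1, leaving no loss to explain. With equal shares, the total ratio would be 0.5. If the normalized uncleared lysate shows a reproducible decrease, she has grounds to screen, using uncleared samples as her readout. If it shows none, she should drop the screen.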